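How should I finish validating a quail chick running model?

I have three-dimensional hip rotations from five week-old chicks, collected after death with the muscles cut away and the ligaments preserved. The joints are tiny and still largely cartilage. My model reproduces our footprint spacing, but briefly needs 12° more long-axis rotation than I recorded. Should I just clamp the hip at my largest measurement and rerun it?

Run that version alongside one with wider limits, and publish both. Clamping alone could remove something chicks really do, because a handful of dissected hips does not define the most a living hip can move.

For scale, a salamander's everyday walk can lie about 20° outside ligament-only measurements, and dead individuals can differ by roughly twice as much. There is little evidence behind those numbers, and they supply no allowance for birds. Your best check is to compare the entire stride with bone orientations in running chicks, ideally from two X-ray views. Live animals may use a narrow, off-centre part of one rotation's range while overshooting another.

With your existing material, do the following.

Make a table of each chick's rotation endpoints, including flexion and abduction at those moments. Total range alone would hide an offset.

Look at how many samples lie near the troublesome pose and how hard you were twisting. Stopping to protect cartilage records your caution as though it were anatomy. Try greater torque if specimens tolerate it, excluding runs where the joint becomes lax or torn.

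Convert orientations to rotation matrices. For model pose A, evaluate arccos((trace(AᵀB) − 1)/2) against every measured B and keep the minimum. This may differ from your single-axis 12°.

Now treat each chick as the newcomer and find how far it falls outside the other four. Remember that a sixth chick has a one-in-six chance of setting a new maximum even under perfect technique. Also, if you undersampled every hip alike, this comparison will not expose it.

Finally, view the skeleton in motion. Reject the gait if the femur penetrates the pelvis, leaves the socket or rotates far beyond believable variation. If its excess is similar to those among chicks, give the number and describe the gait as neither excluded nor confirmed without live kinematics.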